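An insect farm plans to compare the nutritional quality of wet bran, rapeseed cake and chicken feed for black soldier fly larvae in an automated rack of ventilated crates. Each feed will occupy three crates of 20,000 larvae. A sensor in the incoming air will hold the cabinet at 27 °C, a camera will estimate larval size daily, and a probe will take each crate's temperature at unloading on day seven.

**1. Would steady air and matching unloading temperatures show that all larvae had the same conditions?**

No. In week-long boxes of roughly 10,000 larvae, feeds can differ at the core by over 20 °C around day three and converge by harvest. Larger, ventilated crates may behave differently, so this rack needs checking.

**2. What should the farm measure?**

It should log each crate's core and edge, along with the air, every day from loading. It should also weigh larval samples and note where the larvae cluster, as they may avoid the core. Plotting temperature beside growth then shows whether feeds differ thermally by more than their replicate crates do.

**3. Suppose the hottest feed gives the smallest larvae. What can be concluded?**

That would not establish that heat stunted them. A fibrous feed could retain heat and also be hard to digest, and warmth may even help growth. If the temperature curves coincide, compare the feeds normally. If they part, credit growth jointly to each feed and the environment it produces, and issue no nutritional ranking.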